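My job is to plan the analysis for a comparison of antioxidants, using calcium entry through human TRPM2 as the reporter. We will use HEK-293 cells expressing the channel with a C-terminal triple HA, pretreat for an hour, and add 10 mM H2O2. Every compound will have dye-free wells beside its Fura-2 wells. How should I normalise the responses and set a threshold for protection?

Fluorescent compounds are the obvious nuisance, but the dye-free wells will expose them. I am less comfortable assuming that a reporter with something fastened to it works like the original. An attachment can block old contacts or make new ones while routine checks look fine. I recall that a kinase bearing the purification tag GST can act normally on its usual substrate yet acquire another, though the reason is unsettled.

In my case, the attachment follows NUDT9H, which the human channel needs in order to open. I would naturally divide each background-corrected response by the difference between vehicle-treated TRPM2 cells and mock cells. If the channel scarcely opens, I will be dividing by noise, missing real protection and ranking chance fluctuations.

That is what I should expect from this construct. Triple HA leaves almost no peroxide response and much weaker ADP-ribose currents, probably by upsetting that domain. A surface blot would not warn me, because delivery continues.

So I will first have a stop codon inserted right after the first HA repeat, since one copy largely rescues activity. I will compare that version with untagged and mock cells at 10 mM H2O2, then take my normalisation and threshold from the single-HA response and its scatter.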